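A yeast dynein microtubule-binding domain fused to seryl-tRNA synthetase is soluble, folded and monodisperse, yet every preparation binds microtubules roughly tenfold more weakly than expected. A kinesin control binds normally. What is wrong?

My best bet is that the fusion holds the stalk coiled coil in a weak-binding register. Dynein controls its affinity by sliding one stalk helix against the other, and the synthetase favors whichever alignment your junctions specify. A shift of just four residues can cost tenfold in affinity while leaving the protein perfectly folded.

- Check the register first, going by residue boundaries because construct names can mislead. Dyn1 3019–3309 matches the mouse 85:82 alpha register, whereas 3015–3309 gives the weak 89:82 beta register. Make both. For full strong binding, add K3077C and A3250C to 3019–3309, form the disulfide to stop the helices sliding, and omit reducing agents.
- The expected affinity may not apply. Species, stalk length and dimerization all matter, as can the tubulin source, so compare like with like.
- Your buffer may be too salty. Kinesin with AMP-PNP can tolerate conditions that weaken dynein binding, so repeat the titration without added salt. Avoid subtilisin-treated microtubules for this comparison.

The quickest route is to check the boundaries and reference conditions today, then titrate the variants side by side against roughly 0 to 20 µM polymerized tubulin. A large jump between variants in the same buffer identifies the register as the cause.

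If you don't need the native stalk, you can instead graft Dyn1 3097–3220 directly onto the synthetase's own coiled coil, without flexible linkers, and expect a Kd near 1 µM. Which design binds best is uncertain, so compare them in the same titration.

If all remain weak, run the mouse alpha-register fusion as a positive control, and fall back on the monomeric yeast motor domain, which binds tightly without nucleotide.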